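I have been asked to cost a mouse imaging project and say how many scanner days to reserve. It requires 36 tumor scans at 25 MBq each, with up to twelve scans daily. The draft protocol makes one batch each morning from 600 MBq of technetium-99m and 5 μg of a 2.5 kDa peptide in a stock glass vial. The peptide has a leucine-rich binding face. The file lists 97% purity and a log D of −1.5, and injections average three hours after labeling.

My booking depends on doses per batch, which follow from starting activity × recovery × purity × decay factor. Assuming full recovery gives 600 × 0.97 × 0.71, about 410 MBq, and suggests three days.

But nothing in the file measures recovery. Purity describes the liquid, and that leucine-rich face could cling to glass despite the negative log D. At this mass I should provisionally expect under 20% back. That means about 80 MBq at best, three scans daily and at least twelve days.

Fixing the formulation therefore comes before booking. I will request silanized vials containing 5, 15 and 30 μg, plus an untreated comparison, all at the real volume and temperature. We will count liquids and emptied vials, then divide decay-corrected withdrawn activity by starting activity. My loss figure has slender support, and silanization may not recover everything.

Using 15 μg means 6 nmol, or 100 GBq/μmol. This need not cost tumor signal, which can peak with some carrier present, but I will budget for a biodistribution check. I will reserve days once a full-sized batch confirms recovery.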